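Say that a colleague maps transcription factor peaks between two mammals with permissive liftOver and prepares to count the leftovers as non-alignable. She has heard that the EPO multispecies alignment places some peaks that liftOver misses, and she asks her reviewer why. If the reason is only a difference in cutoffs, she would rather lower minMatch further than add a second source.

The reason has not been established. The pipelines may anchor and filter matches differently, while some extra placements could reflect unequal cutoffs, paralogs or repeats. She therefore cannot assume that lowering minMatch would replace EPO, and requiring two failures is more cautious whatever the cause. She should run both and inspect a few hundred liftOver failures, with 10% aligned required in each source. If many map through EPO with matching flanking genes, and shared placements agree, she should keep the union and count as non-alignable only what both leave unplaced.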